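Reading quickly, I'd have taken rats that exhale almost none of a carbon-14 dose as permission to skip collecting breath from mice. Yet mice given the same compound can exhale a substantial share, for unknown reasons. Adding up the label found elsewhere then understates absorption.

Poly(lactic acid) sets a similar trap. The pure plastic forms disordered crystals below 100 °C, but with polyethylene glycol added, ordered ones can grow there. Keeping the pure-polymer rule means dividing by too small a heat of melting and overstating crystallinity. Both rules lend a newcomer the habits of the cases they came from.

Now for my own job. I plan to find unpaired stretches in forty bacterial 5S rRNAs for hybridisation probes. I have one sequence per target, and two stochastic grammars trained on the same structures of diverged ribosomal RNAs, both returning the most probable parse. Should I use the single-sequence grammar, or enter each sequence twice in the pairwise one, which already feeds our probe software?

The second route hands a trained rule a class of input it wasn't fitted to, and it will answer as though nothing had changed. Diverged homologs are my rats and my pure plastic, while duplicates are my mice and my blend. The grammar probably learned that unchanged positions tend to pair. In a duplicate even loops are unchanged, so I'd discard usable probe sites as stems.

Self-comparison can overcall pairs without finding more real ones. The evidence covers only one model, but I should expect the same sensitivity and about 7–10 points less positive predictive value, the share of predicted pairs that are right. I'll fold each sequence alone, and use the pairwise grammar only where I can find a homolog of about 55–80% identity.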